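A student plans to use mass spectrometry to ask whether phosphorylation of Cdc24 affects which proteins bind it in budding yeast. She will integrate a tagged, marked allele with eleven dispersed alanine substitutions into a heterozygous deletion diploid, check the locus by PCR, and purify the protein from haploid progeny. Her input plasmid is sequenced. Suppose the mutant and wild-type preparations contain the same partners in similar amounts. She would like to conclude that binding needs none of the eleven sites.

Why might her conclusion fail?

Such CDC24 haploids can pass marker and PCR checks while remaining wild type at one or both sites nearest the 5′ end. Binding could depend on an unmutated site.

What should precede purification?

She should sequence the whole allele from each haploid's genomic DNA and compare it with her construct.

What if substitutions repeatedly disappear?

A centromeric plasmid is a workable alternative, without proven better retention. She should sequence those haploids too, and purify from strains confirmed at all eleven sites.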